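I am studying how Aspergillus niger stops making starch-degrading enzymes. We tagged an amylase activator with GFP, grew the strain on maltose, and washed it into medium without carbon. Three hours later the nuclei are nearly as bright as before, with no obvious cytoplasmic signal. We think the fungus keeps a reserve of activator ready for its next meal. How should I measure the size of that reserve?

Three hours of starvation leaves ample time for proteases to destroy the activator while sparing its tougher GFP. Released GFP may linger in nuclei, which you can assess for your species by imaging a GFP-only strain. Repeat the shift, freezing mycelium whenever you image. Extract cold with protease inhibitors and blot equal loads with anti-GFP, keeping the 27 kDa region. If full-length fusion remains a high share of total GFP signal, brightness is usable. If that share drops, measure your reserve from the loading-normalized full-length band, blotting nuclear fractions to establish its location.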